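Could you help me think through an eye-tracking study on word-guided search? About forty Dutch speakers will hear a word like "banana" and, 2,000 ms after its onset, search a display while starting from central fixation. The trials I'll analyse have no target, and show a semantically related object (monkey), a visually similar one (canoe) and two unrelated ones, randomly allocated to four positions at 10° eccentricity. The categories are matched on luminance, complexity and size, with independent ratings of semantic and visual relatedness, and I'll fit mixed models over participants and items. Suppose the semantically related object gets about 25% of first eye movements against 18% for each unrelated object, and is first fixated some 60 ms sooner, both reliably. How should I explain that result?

Let's draw the display with a monkey, a canoe and two unrelated objects, and ask what separates the monkey from its comparators besides its link to "banana". Position is randomized, eccentricity is equal, and the 18% is per object, so we are comparing like with like.

The canoe deserves a look, because first eye movements are a shared budget. If they all go to objects, it takes the remaining 39%. Could that competition manufacture the monkey's advantage? It would have to draw substantially more from the unrelated objects than from the monkey. Yet all three face the same canoe on the same trial, and random placement makes none its habitual neighbour. Competition should shrink their shares roughly in proportion and delay them all. It may change the size of the effect, but gives us no reason for 25% against 18%. It also means 25% is not evidence of chance performance, since the proper benchmark is the unrelated objects.

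Could the monkey simply be more eye-catching, or somewhat banana-like? That would require a consistent bias across items, large enough to make related objects roughly 1.4 times as attractive. With the physical matching, independent relatedness ratings and an effect that is reliable over items, such a residual is unlikely to explain it.

So we can take the result as semantic guidance of search. The two seconds allow the word to activate its meaning and associated concepts. When the display appears, enough information is extracted from objects at 10° to bias selection toward the related one before it is looked at. The first eye movements are our strongest evidence, since they start from central fixation, and the 60 ms advantage is consistent with the same bias. Meaning therefore influences priority alongside visual similarity, with these particular effect sizes applying to displays containing a lookalike.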